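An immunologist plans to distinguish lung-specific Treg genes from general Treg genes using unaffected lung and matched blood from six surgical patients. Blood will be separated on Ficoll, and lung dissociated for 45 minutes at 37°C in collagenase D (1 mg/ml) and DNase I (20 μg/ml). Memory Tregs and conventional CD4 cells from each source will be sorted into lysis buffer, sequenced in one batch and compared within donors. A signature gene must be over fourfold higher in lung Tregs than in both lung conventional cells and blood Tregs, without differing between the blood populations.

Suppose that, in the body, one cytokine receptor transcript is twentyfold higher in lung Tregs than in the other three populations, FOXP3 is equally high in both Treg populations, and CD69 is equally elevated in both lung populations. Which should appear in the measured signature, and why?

The main asymmetry is that only lung cells spend 45 minutes in warm enzyme. Immediate early transcripts, including FOS, JUN and CD69, can rise severalfold or more in that time. However, lung conventional cells share the digestion, so a common response cancels in the within-lung comparison. A false signature gene would need a response over fourfold greater in Tregs. That is possible for an occasional gene, but unlikely for CD69, which both populations readily induce.

The opposite risk is loss of the true signal. Reducing twentyfold to fourfold requires a fivefold selective loss. During digestion alone, that would mean a half-life of roughly 20 minutes with transcription completely stopped, whereas typical transcripts last hours. With a two-hour half-life, roughly fifteenfold enrichment would remain. Sorting impurities are similarly insufficient: 5% Treg contamination of the lung conventional cells would still leave about a tenfold difference.

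Of the three, only the cytokine receptor should appear in the signature, because it exceeds both comparators by well over fourfold and does not differ between the blood populations. FOXP3 is excluded because it is equal in lung and blood Tregs and differs between the blood populations. CD69 is excluded because it is equally elevated in lung Tregs and lung conventional cells, even if digestion raises it further.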